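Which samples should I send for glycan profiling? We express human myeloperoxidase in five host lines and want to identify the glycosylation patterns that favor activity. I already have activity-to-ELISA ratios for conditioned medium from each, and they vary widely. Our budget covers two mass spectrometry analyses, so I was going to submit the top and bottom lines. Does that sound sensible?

Check the ranking before spending that money, because your extremes may just be the cultures with the least and most peroxide damage. Hydrogen peroxide from the cells and from light falling on the medium knocks out secreted myeloperoxidase, and your ELISA includes the dead protein. The effect varies enough among hosts to flip their order. Since hosts also glycosylate differently, you could easily find a convincing but irrelevant glycan correlation.

You will need fresh harvests, as the loss cannot be undone. Grow all five lines in light-protected complete medium with and without catalase, feeding daily. There is no established optimum, so begin around 0.5 µM and settle on a single dose that puts every line on its plateau. When collecting, add 50 nM catalase plus 1 mM PMSF, spin, and freeze at −80°C.

Don't pipette TMB straight into those samples, because catalase eats the peroxide it needs. Catch the enzyme on an antibody-coated plate and wash first. Run the ELISA separately against the same purified standard, then rerank by active over total enzyme.

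If the ratios converge, you have no activity difference for glycans to explain. If a spread remains, submit the new extremes.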